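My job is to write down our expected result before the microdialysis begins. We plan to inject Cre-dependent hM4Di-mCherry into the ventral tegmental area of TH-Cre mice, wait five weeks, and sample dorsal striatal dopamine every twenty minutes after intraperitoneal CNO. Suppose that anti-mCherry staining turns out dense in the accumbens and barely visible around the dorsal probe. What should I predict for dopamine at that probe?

To predict anything from that picture, I'd have to let the location of one protein stand for the reach of the cells making it. But cells distribute proteins unevenly. A distant process can contain too little to see and still respond to whatever happens at the soma.

The protein here is hM4Di, and the drug will reach it in the midbrain. If a neuron fires less, its terminals can release less, whether or not they hold any receptor. Writing "no change" would thus assume more pathway specificity than I can support. Worse, if dopamine did fall, I might dismiss a real effect as probe drift.

The known problem in this preparation is that the fusion can label less of the striatum than mCherry alone, with comparable cell-body expression and even with an antibody. That probably reflects transport of the receptor, though expression level and injection differences could contribute. I have no factor for converting faint staining into an axon count.

My entry will read: "Dorsal dopamine may fall; sparse receptor staining does not establish sparse exposed projections." I'll request matched mice expressing unfused mCherry, check that similar midbrain cells are labeled, including any in the nigra, and stain their sections alongside ours. Dorsal fibers there would identify outputs that could be inhibited. Whether the region is spared must come from measuring its release with and without CNO.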